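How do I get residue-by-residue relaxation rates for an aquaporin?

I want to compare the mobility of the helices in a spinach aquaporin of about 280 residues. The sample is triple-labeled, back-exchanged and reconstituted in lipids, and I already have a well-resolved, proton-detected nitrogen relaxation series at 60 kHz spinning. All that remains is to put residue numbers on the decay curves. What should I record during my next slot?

Most people record six 3Ds matching CA, CO and CB between neighbors, but at your size automation may then label only about a quarter of the protein. Those carbons are grouped solely by their amide peak, and wherever amides coincide, the grouping becomes uncertain. Your helix comparison would rest on scattered fragments.

Reserve time for eight spectra instead. Start with (H)CANH, then test the longer transfers briefly. With enough signal, supplement the six with 4D (H)COCANH and (H)(CO)CACONH, which match CO and CA as a unit. Otherwise, use 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which give the preceding and following nitrogen shifts. Either complete pair can about double the yield, whereas piling on more tends to help little.

Define the experiments in FLYA, and keep shifts agreeing in at least eight of ten runs. Experience with these gains is limited, so rerun with subsets of your peak lists. Once coverage flattens, extend by hand, and confirm every stretch before attaching rates to it. Amides lost to motion or incomplete back-exchange will stay missing, so gaps alone do not demonstrate mobility.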